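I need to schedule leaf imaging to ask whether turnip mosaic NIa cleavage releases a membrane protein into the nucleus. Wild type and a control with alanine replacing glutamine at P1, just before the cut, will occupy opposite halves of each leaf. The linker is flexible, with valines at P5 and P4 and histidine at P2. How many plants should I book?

Variation between leaves is handled by the pairing. However, my calculation would treat a slightly altered control as wholly inert, and such controls can stay active when pushed hard. Fully repressed T7 promoters in bacteria still leak, increasingly so with more polymerase.

With abundant protease doing the pushing, my control could reach the nucleus too. That would shrink the difference, and no replication would remove the bias.

A P1 alanine can leave NIa sites cleavable, probably by providing the small residue after a cut one position upstream, anchored by the P5 valine. I have that arrangement. I'll change P2 to alanine as well, rescan, and blot all three versions with active and inactive protease. Once a control yields no fragments, I'll use its pilot images to calculate plant numbers.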